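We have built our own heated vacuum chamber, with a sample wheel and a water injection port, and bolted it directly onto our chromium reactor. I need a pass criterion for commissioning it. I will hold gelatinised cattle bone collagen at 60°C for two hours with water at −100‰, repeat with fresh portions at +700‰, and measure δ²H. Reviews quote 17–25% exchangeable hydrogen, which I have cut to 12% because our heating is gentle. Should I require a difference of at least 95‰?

Your chamber delivers collagen to the reactor without exposing it to air, and that determines which published figures apply. The 17–25% range comes mostly from offline work, where moisture taken up again may raise the apparent fraction. Discounting it for gentle heating still leaves it too high. For your conditions, expect about 6%, or roughly 5–10%. Across 800‰, that means about 48‰, or 40–80‰, so your criterion would probably fail a working chamber.

1. Run replicate collagen pairs with open keratin standards, caffeine and sealed reference waters.
2. Flush at 200 mL/min for at least 20 minutes, evacuate, equilibrate, and remove residual vapour before analysis.
3. Pass the chamber on its standards. Aim for precision near 2.5‰, with caffeine unaffected by the choice of water.
4. Calculate f = aliquot difference / (800α), stating your fractionation factor α.
5. Inspect vapour delivery if f is near zero, and look for moisture or contamination if it is well above 11%.

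Experience varies between laboratories, so verify this range over several runs before writing it into your procedure.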